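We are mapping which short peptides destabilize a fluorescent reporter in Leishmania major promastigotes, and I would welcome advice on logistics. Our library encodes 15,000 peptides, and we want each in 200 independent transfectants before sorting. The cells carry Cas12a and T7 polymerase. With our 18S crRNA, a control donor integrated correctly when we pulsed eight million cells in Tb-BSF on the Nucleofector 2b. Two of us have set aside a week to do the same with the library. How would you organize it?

Spend that effort on a few heavily loaded cuvettes from the Lonza Basic Parasite Nucleofector kit. You need three million transfectants, and routine Tb-BSF pulses give a few thousand each at best, even with Cas12a. Expect the kit to add roughly 20-fold on top of cutting, while 10⁸ cells per cuvette multiplies your input more than tenfold.

That estimate rests on one laboratory's experience with L. mexicana. L. major tends to transfect less well in Tb-BSF, so let your own measurement set the final scale.

1. Budget cuvettes as variants × coverage ÷ (cells per cuvette × efficiency). At a provisional 1%, that is three. Order at least six, and take one through steps 2–6 first.
2. Put 10 µg of linearized library donor and 10 µg of your crRNA template into a total of 20 µL of water per cuvette. Heat-sterilize this mixture.
3. Spin down 10⁸ promastigotes, which is 20 mL at 5 × 10⁶/mL. Give them one Tb-BSF wash and resuspend in 100 µL of kit reagent.
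4. Mix in the DNA and pulse once with X-001. Keep to the kit's cuvette and the 120 µL volume, since either may contribute to the benefit.
5. Let the cells recover in 20–50 mL of medium. At six hours, select for the donor, using 40 µg/mL if the drug is puromycin. Keep the Cas12a selection on.
6. Before the cells multiply appreciably, set up limiting dilutions in selective medium. Once wells have grown, calculate efficiency as −ln(fraction of empty wells) ÷ input cells per well.
7. Recalculate and run the library. If your rate were 0.25%, for example, you would need twelve cuvettes. Repeat the dilution measurement on this pool.
8. Split cultures at 10⁷/mL, carrying forward more than three million viable transfectants each time. Before sorting, compare pool and plasmid library by sequencing.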